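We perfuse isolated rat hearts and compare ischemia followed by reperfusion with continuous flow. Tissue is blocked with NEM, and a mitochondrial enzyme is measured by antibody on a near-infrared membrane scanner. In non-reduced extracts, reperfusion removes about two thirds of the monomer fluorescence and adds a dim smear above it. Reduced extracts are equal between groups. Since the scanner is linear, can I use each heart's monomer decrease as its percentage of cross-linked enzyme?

A linear scanner faithfully measures bound antibody, but oxidation can change how well that antibody binds. Much of the missing enzyme could remain at monomer size, unrecognized until reduced. Your reduced extracts show that the enzyme is still present without showing where it had migrated. A smear-to-monomer ratio would also be biased.

Take extracts from both groups through a diagonal gel. Resolve them without reductant, with ladder mixed in, and only then reduce the excised lanes. Begin with 500 mM DTT, 65 °C and 15 minutes, adjusting the concentration until signal stops improving. Run each strip into a second gel under reducing buffer, transfer, probe and scan.

Enzyme that was always monomeric lands on the diagonal (D). Enzyme freed from complexes lands at the same height, beneath the smear's original position (C). Use C/(C + D) for each heart, treating it as semiquantitative because big complexes may not enter the gel.

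Evidence for this kind of masking is limited, so let your own extracts decide. A fraction well below the monomer decrease points to hidden monomer.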